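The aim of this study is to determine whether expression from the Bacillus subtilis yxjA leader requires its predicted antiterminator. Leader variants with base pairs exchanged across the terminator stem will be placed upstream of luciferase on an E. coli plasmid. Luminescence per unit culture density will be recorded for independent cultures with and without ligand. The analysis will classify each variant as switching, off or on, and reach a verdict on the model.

Scoring an always-on variant as a refutation could reject a correct model. With fluorescent yxjA reporters, extensive exchanges impair termination despite preserved complementarity, and we expect the same with luciferase.

Pairing with the aptamer does not explain this, as the defect survives its removal. Damage to the terminator's own function is the likeliest cause, but how that occurs is unresolved. The procedure does not depend on the answer.

We will compare wild type with one, two and three cumulative exchanges from each end of the segment shared with the antiterminator, extending only where switching remains.

Always-on variants and wild type will receive identical deletions of the aptamer, including the upstream antiterminator strand. Both will be read with blank and no-terminator controls, and deleted wild type must be low. Excess light beyond replicate scatter will indicate terminator leakage, prompting fewer exchanges or the opposite end. Equally low signals will prompt a search for unintended pairing with the deleted region, followed by redesign.

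The smallest variant that is off in both conditions will count as support for the model, and construction will stop there.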